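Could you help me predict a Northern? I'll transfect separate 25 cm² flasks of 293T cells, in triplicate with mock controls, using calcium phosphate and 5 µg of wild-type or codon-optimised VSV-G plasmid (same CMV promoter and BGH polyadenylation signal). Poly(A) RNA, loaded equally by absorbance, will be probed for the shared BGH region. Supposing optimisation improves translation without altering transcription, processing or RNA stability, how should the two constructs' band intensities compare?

A Northern band reports the steady-state amount of a transcript, which is set by its production and decay. With transcription, processing and stability stipulated to be equal, better translation does not add RNA. The probe recognises the same BGH sequence in both messages, so their different codons and GC content should not affect hybridisation, and synonymous changes leave their lengths essentially the same.

Delivery is the first possible source of a false difference. Calcium phosphate precipitates are sensitive to pH, timing and DNA quality, and equal RNA loading does not correct for the fraction of cells transfected. Individual flasks might differ by tens of percent, occasionally twofold. A consistent large difference across triplicates, however, would require a systematic bias, such as one poor or misquantified plasmid preparation. Nothing about these similarly sized plasmids predicts that.

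Recovery is the second. Denaturing lysis strips off ribosomes, so the more heavily translated message should not be selectively lost. Oligo(dT) captures both through equivalent tails, and a denaturing gel largely removes differences in folding. Residual ribosomal RNA contributes to absorbance and can dilute the message unevenly, but it should not favour either construct. Reprobing for a housekeeping transcript would reveal this.

The protein itself is the third, since abundant VSV-G can fuse or detach cells, particularly in acidified medium. It would have to remove about half of the expressing cells selectively to produce a twofold drop. That is unlikely at an ordinary harvest of one to two days in fresh medium, and it would be visible in the flasks.

The two constructs should therefore give bands of about equal intensity at the same position, roughly 2 kb including untranslated sequence and tail, with no corresponding band in the mocks. The benefit of optimisation would appear as more VSV-G on a Western blot from the same amount of mRNA.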